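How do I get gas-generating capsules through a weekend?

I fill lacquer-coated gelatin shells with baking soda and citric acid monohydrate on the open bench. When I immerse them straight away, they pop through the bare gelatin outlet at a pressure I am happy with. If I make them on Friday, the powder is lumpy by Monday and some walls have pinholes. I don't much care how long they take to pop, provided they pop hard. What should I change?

Most people would put the acid in an oven, since lumps and pinholes do suggest premature reaction. Unfortunately, that can leave you with less than half the pop. The water in those crystals helps make gas quickly inside a nearly waterproof shell. Your outlet probably softens throughout immersion, so the slower the pressure climbs, the less it takes to break through. Granulating the powder or switching to fumaric acid also slows things too much.

Change the air instead. Keep your monohydrate as supplied, and purge a glove box with nitrogen to 15–19% relative humidity. Do all the mixing and filling there, close the seams with UV-curing glue, and shut the capsules in foil pouches before they meet room air. Heat-seal the pouches and leave them in a cupboard. Skip the fridge and silica gel, which make shells brittle.

Monday's capsules should fire later but about as hard. This hasn't been widely tested, so log pressure against time for five on Friday and five on Monday, and don't count on weeks of storage.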